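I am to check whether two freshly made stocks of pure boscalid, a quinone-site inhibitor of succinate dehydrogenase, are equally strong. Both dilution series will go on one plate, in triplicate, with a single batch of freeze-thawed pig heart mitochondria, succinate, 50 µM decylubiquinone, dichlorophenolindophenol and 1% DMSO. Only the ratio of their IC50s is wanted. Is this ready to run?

I notice that two ingredients will be after the same pocket. Whatever has to be shared goes less far for each user, which may be why a crowded fungus responds so faintly to a neighbouring bacterium's pigment-inducing signal. Here decylubiquinone will take some of the enzyme from boscalid, and I expect both IC50s to be raised.

Could that change my answer? It could if I were comparing species, whose enzymes may differ in their Km for quinone. But I have one compound, one enzyme preparation and one quinone concentration. Whatever factor multiplies the first IC50 also multiplies the second, and it cancels. A half-strength stock will still take twice the volume to give the same inhibition.

I will run the plate as written, fit both curves, and report their ratio with its confidence interval.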